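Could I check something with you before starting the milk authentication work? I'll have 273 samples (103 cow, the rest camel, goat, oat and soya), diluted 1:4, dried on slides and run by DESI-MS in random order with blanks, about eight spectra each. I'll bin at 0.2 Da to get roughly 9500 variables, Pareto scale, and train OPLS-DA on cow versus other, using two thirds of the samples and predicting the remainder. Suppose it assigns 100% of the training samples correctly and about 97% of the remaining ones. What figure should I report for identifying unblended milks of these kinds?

With 9500 variables and about 182 training samples, my first worry is that OPLS-DA could separate almost any labels, so the 100% tells me little. But a model fitted to noise would score no better than about 62% on new samples, the figure from always guessing "other". It would not reach 97%. Your split is by sample, so I would just keep each sample's eight spectra together and derive scaling and component number from the training set.

Could preparation create the distinction? Dilution water and slides add background ions and sodium adducts, drying redistributes fat and exposes unsaturated lipids to air, and the spray extracts some lipids preferentially and can cause carryover. These treatments are shared across classes, though, and random order and blanks guard against them tracking the labels. They should mostly add scatter, while the milks differ substantially in their triglycerides.

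I would report about 97% held-out accuracy for distinguishing cow from these non-cow milks. That is roughly 88 of 91 samples, with a 95% confidence interval of roughly 91–99%. Give cow sensitivity and specificity alongside it, and describe it as a two-class result, since this model does not name the other four milks.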